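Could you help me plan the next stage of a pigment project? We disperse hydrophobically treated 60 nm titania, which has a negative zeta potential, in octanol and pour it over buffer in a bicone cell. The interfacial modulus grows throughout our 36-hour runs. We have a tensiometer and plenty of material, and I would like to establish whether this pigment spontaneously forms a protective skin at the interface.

First find out whether water makes your pigment sink. Particles repelled by a negative interface can still aggregate in moist octanol and collect on it, steadily raising the modulus. Presaturating may only bring that forward. The evidence is indirect and comes from silica, so test your titania.

1. Monitor haze and supernatant concentration for 36 hours in dry, partly wet and saturated octanol, and in dry octanol over buffer. Reproduce the cell's material and oil depth.

2. Express the lost mass concentration Δc as monolayers through N ≈ ΔcH/(0.6ρd), with oil depth H, particle density ρ and diameter d.

3. If moisture speeds settling, begin with dried oil and stop interpreting the rheology once deposition becomes appreciable.

4. Run pendant drops across several pH values alongside pigment-free blanks and, ideally, positively charged particles. Reduced tension supports adsorption if impurities are excluded, but constant tension permits sparse coverage.

Haze and constant tension alongside your continuing rise would mean probable sedimentation, with no evidence of a spontaneous skin. Assess emulsification separately, since strong mixing can force attachment.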